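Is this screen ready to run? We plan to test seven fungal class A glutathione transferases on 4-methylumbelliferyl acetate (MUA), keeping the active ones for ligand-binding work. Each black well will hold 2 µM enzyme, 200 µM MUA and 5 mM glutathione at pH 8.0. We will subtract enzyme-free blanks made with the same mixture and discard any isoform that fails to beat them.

Best answer: Most people would worry that glutathione cleaves MUA by itself, but your blanks already cover that.

I would look instead at judging seven different proteins by one recipe. When candidates have different working ranges, a common setting flatters those it happens to suit. In mass spectrometry, for example, the default energy for breaking up peptides is nearly twice what some need, so their informative fragments come out weak.

Your common setting is the glutathione concentration. Any isoform that it hinders will be underrated, and you could throw away a useful binding reporter.

In this class, isoforms can cleave MUA slowly with no glutathione. Adding 5 mM accelerates some but leaves others undetectable, probably because the two molecules occupy overlapping sites. Run every isoform both with and without it, and give each condition its own enzyme-free blank. Keep your 2 µM enzyme, since the unassisted reaction is slow, and read every minute for an hour at 355 nm excitation and 460 nm emission. Accept an isoform if its initial slope clearly exceeds the matching blank in either condition. Then measure ligand binding as inhibition of the glutathione-free reaction.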